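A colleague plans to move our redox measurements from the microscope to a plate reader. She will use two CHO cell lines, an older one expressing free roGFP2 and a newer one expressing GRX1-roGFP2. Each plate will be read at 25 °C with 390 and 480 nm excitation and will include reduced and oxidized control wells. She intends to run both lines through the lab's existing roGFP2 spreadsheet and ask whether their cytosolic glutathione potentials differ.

Determine a midpoint for each construct before comparing the lines. A shared spreadsheet presumably applies −280 mV to both. That is adequate for free roGFP2, but purified GRX1-roGFP2 titrates about 10 mV more negative. If this holds in cells, which is not established, the newer line would look about 10 mV more oxidized even with an identical potential. Changing instruments does nothing to remove the problem.

She should proceed as follows.

1. Purify both proteins and incubate them in parallel for 2–3 hours at 25 °C in degassed pH 7.0 buffers. Set the potentials with DTT, using E = −323 + 12.85 ln([oxidized DTT]/[reduced DTT]) mV.
2. Convert each 390/480 ratio R to OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Rred and Rox are that protein's reduced and oxidized endpoints, and k is its oxidized intensity divided by its reduced intensity at 480 nm.
3. Fit each midpoint E°′ with E = E°′ + 12.85 ln[OxD/(1 − OxD)].
4. Check for bias in triplicate with oxygen strictly excluded, starting from both reduced and oxidized protein. Read at 3 hours and later, and repeat with fourfold stronger redox buffer at unchanged ratios. Repair the titration if starting state, time or strength matters.
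5. Use a shared midpoint if the stable values agree. If a stable gap exceeds the scatter, give the fusion its own. That outcome argues against bias without demonstrating better accuracy in cells.
6. Obtain cellular endpoints separately for each line. Try 10 mM DTT and 25 mM H₂O₂, which work in Arabidopsis roots, and confirm that the CHO signals plateau.
7. Apply the same equations and subtract 59.16 × (pH − 7) mV. Near 10% or 90% oxidation, add a sensor of overlapping range.

The plan can go ahead with midpoints and pH reported for both lines. If titration is impractical, she should assign −290 mV to the fusion and carry about 10 mV of extra uncertainty into the comparison.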